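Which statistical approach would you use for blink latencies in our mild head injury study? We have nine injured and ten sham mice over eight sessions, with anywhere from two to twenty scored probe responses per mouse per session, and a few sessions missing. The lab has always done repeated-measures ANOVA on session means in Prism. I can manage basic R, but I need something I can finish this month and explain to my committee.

Use a linear mixed model on the individual responses, which handles unequal counts and missing sessions. With lmerTest in R, fit lmer(latency ~ group * session + amplitude + (1 | mouse) + (1 | mouse:session)), with session as a factor. Amplitude matters because weak learners' scored responses include proportionally more small random movements, which can mimic poor timing. Plot it against latency and check that group amplitudes overlap. Use emmeans to report the overall group difference with its 95% confidence interval, with and without amplitude, and log the latencies if the residuals are skewed.

Tell your committee it extends repeated-measures ANOVA, with the nineteen mice still the independent units. Plot each mouse and show response rates too, since latency exists only when a mouse responds.

If R stalls, Prism's mixed-effects analysis of session means is defensible if group amplitudes are similar. It keeps mice with missing sessions, but weights a mean of two responses like a mean of twenty.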